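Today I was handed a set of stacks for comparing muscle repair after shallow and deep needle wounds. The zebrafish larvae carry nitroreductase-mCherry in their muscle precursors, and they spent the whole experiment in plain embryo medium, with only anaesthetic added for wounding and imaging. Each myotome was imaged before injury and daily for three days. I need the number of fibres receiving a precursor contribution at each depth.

This transgene makes me pause, because after metronidazole ablation, wounded fibres can briefly turn red without any fusion, probably by taking up mCherry from the dying cells. That requires ablation as well as injury, though, and these larvae never received the drug. Nitroreductase alone leaves the precursors alive, so here the transgene is simply a lineage label.

I will score it normally. For each myotome, I will count the fibres that have turned red since the baseline stack, treat them as precursor contribution, and compare the two depths day by day.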